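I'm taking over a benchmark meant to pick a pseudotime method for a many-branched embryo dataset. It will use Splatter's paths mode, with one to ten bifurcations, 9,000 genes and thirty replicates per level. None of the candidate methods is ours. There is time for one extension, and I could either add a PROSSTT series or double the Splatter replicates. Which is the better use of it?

People would first suspect favouritism in tuning, but we have no method of our own to promote.

What bothers me is that every test would come from one generator. If its products stray systematically from their labels as they get harder, replication just makes a biased answer more precise.

Splatter can lay a new branch alongside an unrelated older one, inviting methods to connect them. Thirty more replicates could make me confidently reject a method that would handle properly diverging embryonic lineages.

I'll add PROSSTT, because Splatter's short-circuits increase with branching and handicap some methods much more than others. Both series need checking, though. I'll inspect embeddings coloured by true branch and, as an unvalidated gauge, compute the share of nearest-neighbour edges between branches sharing no branchpoint, before and after reduction. With cells per branch held constant, I'll compare methods at levels where that share is small, and choose one only if its lead holds in both series.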